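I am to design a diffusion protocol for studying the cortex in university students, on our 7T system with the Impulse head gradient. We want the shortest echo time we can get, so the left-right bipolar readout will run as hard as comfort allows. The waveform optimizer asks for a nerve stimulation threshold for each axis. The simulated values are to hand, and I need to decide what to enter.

The simulated x value would let the optimizer overshoot. On this coil, people in the scanner feel left-right switching in the face much sooner than simulations or bench tests predict, though y and z roughly match.

I'll measure x in the scanner on student-aged volunteers, at our deepest head position, confirmed on localizers. I'll climb in 20 mT/m steps to first sensation and refine in 2 mT/m steps. Those data will set the optimizer's limit. If it lengthens the echo time too much, I'll move heads 2 cm footward for about 40 mT/m, accepting some lost lower-brain resolution.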